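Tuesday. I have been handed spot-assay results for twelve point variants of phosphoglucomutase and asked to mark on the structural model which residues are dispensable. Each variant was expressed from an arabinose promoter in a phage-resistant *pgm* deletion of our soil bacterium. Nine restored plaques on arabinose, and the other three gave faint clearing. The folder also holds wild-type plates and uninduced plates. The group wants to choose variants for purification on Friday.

I should hold the residue map until I have plated the empty-vector deletion on the same arabinose medium. The sugar itself might restore infection, making a dead enzyme look functional. Seeing no bypass on the pathway map, or no recovery of bulk polysaccharide, would not exclude that.

I will titer that control beside the variants and wild type, with and without arabinose, and credit each variant only with plating efficiency above the induced control. If the control matches the intact gene, these plates cannot classify residues, and I need a non-sugar inducer.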